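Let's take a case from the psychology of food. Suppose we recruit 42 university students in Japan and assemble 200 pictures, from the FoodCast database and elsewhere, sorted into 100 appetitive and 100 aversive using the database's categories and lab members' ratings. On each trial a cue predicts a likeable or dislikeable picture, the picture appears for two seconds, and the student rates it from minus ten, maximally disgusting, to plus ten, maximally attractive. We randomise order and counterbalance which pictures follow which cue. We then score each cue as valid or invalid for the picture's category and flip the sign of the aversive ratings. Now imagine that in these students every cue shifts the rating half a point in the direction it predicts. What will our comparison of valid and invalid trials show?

Flipping the sign of the aversive ratings puts both picture sets on one scale, where a higher score means a response further in the direction of the assigned category. A valid cue pushes the rating in that direction, and an invalid cue pushes it the other way.

Take an appetitive picture that would otherwise be rated +5. We get +5.5 after a valid cue and +4.5 after an invalid one. An aversive picture normally rated −5 gets −5.5 after a valid cue and −4.5 after an invalid one, which we flip to +5.5 and +4.5. The two categories therefore agree.

We might wonder whether Japanese students share the tastes behind our categories, since some supposedly appetitive foods could be unfamiliar or unappealing. But suppose one such picture has a baseline of −2. We get −1.5 with the valid cue and −2.5 with the invalid cue, which is still a one-point advantage. Because we counterbalance pictures across cues, their baseline appeal contributes equally to both conditions, and because every cue shifts the rating by the same amount, disagreement with our categories leaves the difference intact.

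We will find that valid trials score about one point higher than invalid trials, for appetitive and aversive pictures alike. That gap is twice the half-point shift, and it correctly shows that ratings move towards what the cue led the students to expect.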